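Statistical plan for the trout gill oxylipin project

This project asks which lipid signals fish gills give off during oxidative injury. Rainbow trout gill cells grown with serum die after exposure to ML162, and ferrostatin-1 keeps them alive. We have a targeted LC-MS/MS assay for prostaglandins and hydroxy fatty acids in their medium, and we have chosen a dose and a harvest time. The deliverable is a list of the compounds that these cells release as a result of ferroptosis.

Above all, every rescue will be measured against cells given ferrostatin-1 alone. The drug can reduce prostaglandin release from healthy cells, so co-treated cultures may match untreated ones while sitting well above their proper baseline. This suppression is known in mouse fibroblasts, and its size in trout cells must be measured.

1. Each independent run will contain vehicle (V), ML162 (I), ferrostatin-1 (F), both compounds (IF) and medium incubated without cells (M). Serum and incubation time will be identical, and cell counts and death will be recorded.

2. For each analyte, we will confirm that F is quantifiable and calculate F/V. Where suppression is negligible, the ordinary reading of rescue stands. Where F is below the quantification limit, IF/F cannot be estimated reliably.

3. We will fit log concentration by two-way ANOVA, with run as a block. The induction-by-inhibitor interaction estimates log(IF/F) minus log(I/V). An increase counts as blocked beyond the basal effect when IF/F is close to one and clearly smaller than I/V. Comparable ratios fit general suppression and will be labeled unresolved. Both ratios will appear with confidence intervals and absolute concentrations.

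4. A compound will be listed as released only if I exceeds M as well as V. Serum supplies oxylipins that living cells remove, so killing the cells can raise a reading without any production. This could affect much of the panel. Compounds above V alone will be listed as possibly reflecting lost consumption.

5. Candidates will be retested with another inducer and in FSP1-overexpressing cells, with and without induction. We will measure the lipids themselves, because ptgs2 transcripts do not demonstrate release.

Both rescues stop peroxidation and death together, so we will not conclude that death itself is required. Any claim of specificity will await comparison with other death pathways triggered without TNF, which can itself raise PGE2.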